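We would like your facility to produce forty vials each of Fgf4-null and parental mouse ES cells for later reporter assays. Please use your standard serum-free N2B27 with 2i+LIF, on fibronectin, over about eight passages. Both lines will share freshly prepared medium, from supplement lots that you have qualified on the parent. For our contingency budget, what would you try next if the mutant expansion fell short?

A bad supplement lot would be most people's first guess, but these lots are qualified and the parent will be growing in the same bottles.

That qualification has a limit, though. It shows that the medium supports cells with all their genes. A deletion that goes unnoticed in richer conditions can become a handicap over many passages in a defined formulation, and repeating the run with fresh reagents would just repeat the handicap.

Your mutant is a known example. Fgf4-null cells can show severely reduced proliferation in long-term serum-free 2i+LIF, even though the MEK inhibitor might seem to make FGF4 redundant. This rests on limited experience and remains unexplained. Buying recombinant FGF4 is a natural response, but its rescue of differentiation without inhibitors doesn't establish that it rescues growth under MEK inhibition. You could spend the contingency and still lack your vials.

We would try 2i+LIF plus 10% fetal bovine serum, with a serum-free sister culture for comparison. In fact, we recommend starting the mutant in serum, with inhibitors and LIF unchanged, and freezing some vials early. Recovery to the parental rate may be incomplete, so we will size the last passages from recent mutant counts. When you thaw the bank, continue with 10% serum for maintenance, and switch to serum-free medium at least one day before each reporter assay.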